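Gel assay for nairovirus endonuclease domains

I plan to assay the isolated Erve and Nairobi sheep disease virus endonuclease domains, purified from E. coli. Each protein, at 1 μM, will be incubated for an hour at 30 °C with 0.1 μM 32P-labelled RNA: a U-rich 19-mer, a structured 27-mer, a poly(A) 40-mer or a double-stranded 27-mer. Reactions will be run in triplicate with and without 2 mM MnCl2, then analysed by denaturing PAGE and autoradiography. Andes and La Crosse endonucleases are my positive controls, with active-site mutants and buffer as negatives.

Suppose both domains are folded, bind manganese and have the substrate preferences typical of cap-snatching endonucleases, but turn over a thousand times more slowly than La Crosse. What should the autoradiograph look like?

With enzyme in tenfold excess, the fraction of RNA cut depends on the cleavage rate and the time allowed. If La Crosse halves a good substrate in roughly 5 to 20 minutes, a domain a thousand times slower will cut about 0.2 to 0.8% in an hour. Even a one-minute half-life with La Crosse would imply only about 4% cleavage.

A missing recognition sequence could make an active nuclease look inert, but that would require much stricter specificity than is supposed here. Typical cap-snatching endonucleases cut accessible single-stranded RNA with modest base preferences, so this panel offers suitable targets. Additional sequences would not recover a thousandfold deficit.

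The other components matter mainly by creating background. Manganese activates the enzymes but also promotes slight RNA hydrolysis. The radiolabel causes some radiolysis during storage, heating before loading can add breaks, and the protein preparations may bring traces of E. coli ribonuclease. Tube walls and gel loading introduce small differences in recovery. None should obscure a strong positive control, but together they can readily match a signal below 1%. A long exposure would intensify background fragments along with real products, so any faint band would count only if it required manganese and was absent with the corresponding active-site mutant.

The Erve and Nairobi sheep disease lanes should therefore look essentially like the buffer and mutant lanes, with strong full-length bands and no convincing product ladder on any of the four RNAs, with or without manganese. Andes and La Crosse should show clear manganese-dependent degradation of the susceptible single-stranded substrates, with the duplex largely spared. The nairovirus domains would appear inactive despite being active, and the gel would establish only an upper limit on their rates.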